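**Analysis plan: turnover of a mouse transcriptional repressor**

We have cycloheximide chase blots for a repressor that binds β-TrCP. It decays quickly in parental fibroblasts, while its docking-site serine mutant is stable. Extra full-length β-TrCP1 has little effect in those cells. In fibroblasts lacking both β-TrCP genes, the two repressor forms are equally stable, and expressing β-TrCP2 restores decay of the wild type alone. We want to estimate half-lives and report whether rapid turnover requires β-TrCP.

A docking motif can serve several partners, so disabling it does not reveal which one matters. That becomes a problem when the evidence consists of a motif mutant and an F-box-deleted receptor, since one destroys the site and the other covers it. Here, both β-TrCP genes are absent, the wild-type motif remains available, and restoring the receptor restores decay. The ordinary interpretation therefore applies.

1. We will normalize each band to total protein loading and then to its own time-zero value.
2. We will fit an exponential decay for each biological replicate and calculate half-life as ln(2)/k, where k is the decay constant. Where decay is too slow to estimate, we will report a lower bound.
3. We will compare wild-type and mutant decay constants in parental, knockout and restored cells, with confidence intervals.

We will report that rapid, motif-dependent turnover requires β-TrCP in these fibroblasts. Findings on β-TrCP dependence have varied between laboratories for another protein, so anyone extending this claim should repeat the comparison in their own cells.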